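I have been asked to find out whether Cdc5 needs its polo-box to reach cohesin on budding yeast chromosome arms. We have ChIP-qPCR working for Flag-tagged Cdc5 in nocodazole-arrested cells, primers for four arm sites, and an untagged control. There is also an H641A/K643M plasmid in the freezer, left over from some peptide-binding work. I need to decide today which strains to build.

The freezer allele won't settle this. It changes only the phosphate pincer, so I should expect roughly 50–70% of the signal to remain even though recruitment depends almost entirely on docking. I would wrongly call the polo-box partly dispensable. To abolish docking in cells I must also alter the peptide-binding cleft, using W517F/V518A/L530A or W517F/H641A/K643M. I'll build the first, with a repressible wild-type copy because it cannot support growth, and shut that copy off before ChIP. After checking that protein levels match, I'll base my answer on the cleft mutant.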